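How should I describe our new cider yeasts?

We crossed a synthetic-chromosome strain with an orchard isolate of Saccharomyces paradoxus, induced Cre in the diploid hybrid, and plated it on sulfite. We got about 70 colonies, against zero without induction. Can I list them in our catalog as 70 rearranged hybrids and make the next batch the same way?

Best answer: List them as candidates. Your control cannot reveal unrearranged survivors within the induced culture. They can be the majority in haploids, and hybrids need their own measurement. Screen random isolates by PCR across loxPsym sites, then sequence several negatives. If a fraction p is PCR-positive and a fraction q of sequenced negatives is rearranged, estimate p + (1 − p)q overall. Next batch, include a cassette that Cre inverts to switch on a selectable marker heritably, and select for that marker and sulfite tolerance together. Genotype those as well.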